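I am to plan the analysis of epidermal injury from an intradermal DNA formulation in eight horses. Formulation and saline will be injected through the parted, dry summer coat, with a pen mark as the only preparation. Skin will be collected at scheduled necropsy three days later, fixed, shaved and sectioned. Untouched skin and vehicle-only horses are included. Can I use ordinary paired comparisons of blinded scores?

Pairing subtracts whatever the saline site shows, so I need to know what else happens to it. If a shared procedure produces the lesion I am scoring, the control absorbs part of the treatment's effect. The word "shaved" catches my eye. Shaving and antiseptic scrubbing can leave normal-looking horse skin microscopically ulcerated and inflamed for days, which could make an irritant formulation resemble saline.

But that requires injury to living skin. Nobody scrubs these sites, and the razor meets only fixed tissue, which cannot become inflamed. Locally, the saline sites receive just the needle and the fluid, exactly what I want to subtract, and the vehicle-only horses let me check whether a systemic response to the DNA also raises dermal inflammation there.

I will go ahead as usual: score epidermis, papillary dermis and reticular dermis separately, take formulation minus saline within each horse, and report the differences with confidence intervals. No allowance for preparation ulcers is needed.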